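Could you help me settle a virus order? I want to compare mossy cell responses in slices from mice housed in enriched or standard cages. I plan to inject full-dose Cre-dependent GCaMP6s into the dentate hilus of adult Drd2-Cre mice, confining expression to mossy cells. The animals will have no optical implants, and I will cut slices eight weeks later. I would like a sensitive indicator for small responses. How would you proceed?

Most people would start with the full-strength GCaMP6s you propose, and here that is right. The seizure risk with dentate GCaMP6s arises from high-dose expression in granule cells, as with undiluted AAV9-CaMKII delivery, where GCaMP6f or fiftyfold dilution is the remedy. Your expression is confined to mossy cells, where full-dose Cre-dependent GCaMP6s does not cause seizures in mice without optical implants. You can therefore keep the sensitivity you want. Order the virus, inject it undiluted, verify targeting in the slices as usual, and compare the housing groups at week 8.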